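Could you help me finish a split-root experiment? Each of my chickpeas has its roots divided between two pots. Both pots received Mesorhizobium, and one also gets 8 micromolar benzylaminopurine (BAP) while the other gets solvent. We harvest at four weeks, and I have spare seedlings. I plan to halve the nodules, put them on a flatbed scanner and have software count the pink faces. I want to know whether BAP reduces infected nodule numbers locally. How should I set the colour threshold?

No threshold can be trusted to establish infection here. BAP alone can make chickpea form pseudonodules that turn pink as they mature, without containing rhizobia. Your scanner would count them and could conceal a local reduction. They can have peripheral vascular bundles too.

Use your spare seedlings for age-matched references: BAP without rhizobia, rhizobia with solvent, and solvent alone to reveal contamination. Evidence for the pink colour is limited, so see whether your BAP-only roots develop it.

Count every structure in each pot. Cut central 100 micrometre vibratome sections in 3% agarose, including from the pink specimens, and stain with 0.05% toluidine blue at pH 4.4, timing the stain on your references. Large central cells with dark purple contents mean infection. Several sections showing only smaller cells with clear interiors mean none, however dark the walls. List decayed pieces as unscorable.

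If numbers are overwhelming, sample each pot randomly and multiply its total by its own infected fraction. Then compare the two sides within each plant.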